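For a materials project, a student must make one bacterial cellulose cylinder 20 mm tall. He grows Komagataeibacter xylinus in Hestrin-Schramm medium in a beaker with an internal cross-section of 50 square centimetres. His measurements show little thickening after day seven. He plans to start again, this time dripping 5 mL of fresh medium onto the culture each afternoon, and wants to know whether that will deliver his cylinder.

**What will his plan probably produce?** It will yield unbonded sheets. Even this 1 mm feed can sink a pellicle as it gains weight, and another then forms above.

**What should he change?** He should secure stainless steel mesh horizontally at the initial liquid surface, wait for the first pellicle to form inside it, and then feed with the mesh left in position.

**Which aperture should he choose, and why?** About 1 mm allows ingrowth yet peels well. Around 0.2 mm provides no attachment, while 2 mm holds so tightly that harvesting wastes more cellulose.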